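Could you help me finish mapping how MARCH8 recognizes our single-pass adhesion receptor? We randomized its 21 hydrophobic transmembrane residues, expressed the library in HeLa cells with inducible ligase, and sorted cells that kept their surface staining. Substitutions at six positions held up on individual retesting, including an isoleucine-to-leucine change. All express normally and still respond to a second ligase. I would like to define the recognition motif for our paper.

First find out whether the ligase needs the native helix at all. A substitution can remove something the ligase uses, or it can introduce interference into a segment that only has to be permissive. Both kinds of mutant can be conservative, reproducible and ligase-specific, so your controls cannot separate them.

1. Replace all 21 residues with valine. Keep the boundary anchors, both juxtamembrane regions and the cytoplasmic lysines. This is the construct your conclusion depends on.

2. Confirm that its surface expression without ligase is comparable to wild type. If it cannot assemble or reach the surface, the test is uninformative.

3. Stain it beside wild type and a resistant tail truncation. Calculate susceptibility as 1 − (log P − log B)/(log M − log B), where P, M and B are the geometric means with ligase, without ligase and in receptor-negative cells.

4. If susceptibility is retained, the replaced side chains are dispensable and your mutants probably interfere. Native valines remain untested, so check them with polyleucine. If susceptibility is lost, a sequence requirement is supported, especially if your second ligase still works.

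5. In either case, scan several juxtamembrane residues on each side, because the determinant may lie outside the membrane.

6. Assess your six positions with nonpolar and weakly polar substitutions. At a recognition site, nearly all should impair downregulation, with further effects three, four and seven residues away. Scattered hits that depend on the introduced residue suggest interference.

7. If the valine helix is resistant, add candidate native residues back. Include enough replicates to detect a small rescue.

Even a confirmed requirement would not prove contact, since staining cannot distinguish failure to bind from failure to meet the ligase. Until you have tested the replacement, write only that these substitutions are incompatible with downregulation.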